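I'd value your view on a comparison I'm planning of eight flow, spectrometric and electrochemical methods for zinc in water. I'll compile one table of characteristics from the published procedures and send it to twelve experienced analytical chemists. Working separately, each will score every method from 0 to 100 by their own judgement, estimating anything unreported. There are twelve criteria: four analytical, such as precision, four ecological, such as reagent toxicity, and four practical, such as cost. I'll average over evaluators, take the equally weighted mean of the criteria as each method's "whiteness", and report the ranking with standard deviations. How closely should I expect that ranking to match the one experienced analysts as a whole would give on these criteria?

I'm being asked whether twelve experienced analysts can stand in for experienced analysts generally, using the same criteria. Subjectivity is therefore part of what is being measured, and my concern is whatever could make this panel depart from the wider group.

I first wonder about people using the scale differently. A generous scorer raises all eight methods, and because everyone scores every method, that offset drops out of the ranking. Real disagreement about particular methods remains. If that has a standard deviation of roughly 5 to 10 points in overall whiteness, twelve evaluators give a standard error of about 1.5 to 3 points per method, or 2 to 4 for a difference. That can swap close neighbours but will seldom reverse a gap of ten points.

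Then I consider errors that everyone shares, since all read one table and may fill its gaps with similar assumptions. Averaging won't remove these. However, a 20-point error on one criterion shifts whiteness by only 1.7 points, so several would have to lean the same way to move a method far. Assumptions common to the profession would also appear in the wider group's ranking. A panel drawn entirely from one school, such as flow analysis, could favour its own methods across many criteria, but nothing described suggests that.

I would expect close agreement with the ranking experienced analysts as a whole would give, particularly for which methods fall near the top and bottom. Methods within roughly five points may trade places and are best treated as near ties, while gaps of about ten or more should usually hold. The evaluators' paired score differences will show where that boundary actually lies better than the raw standard deviations, which include differences in generosity.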